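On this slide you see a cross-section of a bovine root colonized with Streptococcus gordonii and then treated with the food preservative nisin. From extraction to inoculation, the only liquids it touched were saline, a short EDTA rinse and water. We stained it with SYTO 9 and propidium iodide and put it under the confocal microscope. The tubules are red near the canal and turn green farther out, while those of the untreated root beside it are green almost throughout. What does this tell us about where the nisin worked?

Read the gradient as killing that weakens with depth, and quantify it as red over total fluorescence against the untreated root. You would hesitate if this dentin had met sodium hypochlorite, especially with EDTA, because the eroded matrix can then glow red with no bacteria present and fade outward in just this way. But think back over what touched our root. Hypochlorite was in neither the preparation nor the treatment, so that explanation is ruled out. The ordinary interpretation stands, and nisin damaged bacterial membranes mainly near the canal.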